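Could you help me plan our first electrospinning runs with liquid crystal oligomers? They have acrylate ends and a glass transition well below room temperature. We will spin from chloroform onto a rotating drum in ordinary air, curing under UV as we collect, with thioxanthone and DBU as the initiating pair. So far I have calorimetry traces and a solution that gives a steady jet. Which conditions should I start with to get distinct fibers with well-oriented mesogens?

Begin with the drum surface at about 50 °C, heated by an infrared lamp, and the chamber near 26 °C. Check on your calorimetry traces that this is below the uncured oligomer's clearing point.

A cool drum might seem safer, since it would slow flow. However, your fibers stay soft until they crosslink, so slow curing leaves them time to merge and lose orientation. Warmth probably speeds propagation, mobilizes the reactive ends and weakens oxygen inhibition enough to outweigh the extra flow.

Choose the other settings for quick gelation too. Use 8–16% thioxanthone and 12–20% DBU relative to oligomer mass, with 365 nm light at 0.4 W/cm² and a surface speed near 8 m/s. If you need better spinnability, branch short oligomers with a tetrathiol, because longer chains dilute the acrylates.

The evidence for heating is thin and qualitative, so also spin an unheated mat. Wash both in dichloromethane, then check shape by electron microscopy and alignment by polarized microscopy. If either is poor, suspect slow curing before you try cooling.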